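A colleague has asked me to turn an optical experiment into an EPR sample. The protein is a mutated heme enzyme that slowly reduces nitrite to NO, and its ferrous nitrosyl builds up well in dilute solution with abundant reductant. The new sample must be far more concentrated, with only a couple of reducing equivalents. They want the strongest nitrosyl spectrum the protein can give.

Every NO that leaves costs electrons to replace, so nitrite and reductant alone may leave most sites empty. I need excess free NO to drive rebinding. After half an hour of anaerobic reduction with nitrite at pH 7, I'll add about 30 equivalents of DEANO from alkaline stock, cap the sample and freeze an hour later. I mustn't rush, because reduction probably depends on the proximal ligand slowly letting go. This could double or triple the signal, but the conditions are only starting values, so I'll verify occupancy with a spin count.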